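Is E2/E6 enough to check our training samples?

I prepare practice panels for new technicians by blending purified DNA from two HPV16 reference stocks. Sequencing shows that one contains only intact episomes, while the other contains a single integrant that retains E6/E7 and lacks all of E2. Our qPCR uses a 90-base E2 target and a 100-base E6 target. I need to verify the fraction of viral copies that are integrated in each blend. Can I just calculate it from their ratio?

Yes, your usual assay is the right one for these blends.

Short E2 targets cause trouble when the disruption could lie anywhere. An amplicon loses signal only if a break or deletion interrupts it, so a patient's integrant that opened in E1 or a late gene may look episomal. For such unknowns, you would tile E1 through L1 with 1–2 kb amplicons and look for any tile that drops relative to E6/E7.

Your only integrant, however, lacks the whole of E2. Every episome contributes both targets, and every integrated copy contributes E6 alone. Blending purified DNA creates no new integrants, so additional tiles have nothing further to find.

Proceed as follows.

1. Prepare a standard curve for each target, covering the concentrations in your blends, and confirm that both amplify efficiently.
2. Run each blend in triplicate for both targets, alongside the two unblended stocks and a no-template control.
3. Convert the quantification cycles to copies using each target's own curve.
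4. Check the controls. The episomal stock should give E2/E6 near one, the integrated stock should give E6 without E2, and the blank should be negative.
5. Calculate the integrated fraction as 1 − E2/E6. For example, 600 E2 copies and 1,000 E6 copies would mean that 40% of viral copies are integrated. If the episomal stock shows a small, consistent offset from one, first divide each blend's ratio by that stock's ratio.
6. Compare the answer with the intended fraction, calculated from the E6 copies that each stock contributed. Equal DNA masses need not contain equal numbers of viral genomes.
7. Repeat on another day and report the mean and spread.

Blends with only a few percent integrated copies will be hard to distinguish from the episomal stock, because you are measuring a small difference between two large counts. Use the scatter of that stock's replicates to decide the lowest fraction worth including.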